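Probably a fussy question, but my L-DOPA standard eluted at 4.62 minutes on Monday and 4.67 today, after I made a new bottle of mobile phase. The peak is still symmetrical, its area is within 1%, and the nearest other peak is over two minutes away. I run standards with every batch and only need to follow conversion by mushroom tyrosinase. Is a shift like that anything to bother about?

No, that's nothing to bother about. A shift of 0.05 minutes is about 1%, which is ordinary for a new bottle of mobile phase, as tiny differences in pH, organic content or column temperature will move L-DOPA that much. The shape and area are unchanged, there's no neighbouring peak to confuse it with, and your standards in each batch already take care of it.

Just check that your integration window is wide enough to catch the peak (about 0.2 minutes either side is plenty), note the bottle change and carry on. I'd only look further if retention kept drifting within a batch, or the peak began to split or tail.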